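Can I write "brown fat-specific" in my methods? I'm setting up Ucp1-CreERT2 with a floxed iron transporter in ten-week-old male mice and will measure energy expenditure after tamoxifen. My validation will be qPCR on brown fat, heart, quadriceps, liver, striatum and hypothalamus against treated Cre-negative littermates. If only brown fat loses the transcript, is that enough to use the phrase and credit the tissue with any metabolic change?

Cross your driver to Ai9 first, induce it as in your experiment, and survey organs broadly alongside Cre-negative and uninduced controls. Include the choroid plexus. This combination can show recombination in a small fraction of its cells, and your panel leaves it out.

That signal doesn't establish that your transporter is deleted there. Before crediting brown fat with a metabolic change, test choroid plexus DNA for your recombined allele, using PCR sensitive enough for rare cells. In your methods, name every extra reporter site and state what the allele test found.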